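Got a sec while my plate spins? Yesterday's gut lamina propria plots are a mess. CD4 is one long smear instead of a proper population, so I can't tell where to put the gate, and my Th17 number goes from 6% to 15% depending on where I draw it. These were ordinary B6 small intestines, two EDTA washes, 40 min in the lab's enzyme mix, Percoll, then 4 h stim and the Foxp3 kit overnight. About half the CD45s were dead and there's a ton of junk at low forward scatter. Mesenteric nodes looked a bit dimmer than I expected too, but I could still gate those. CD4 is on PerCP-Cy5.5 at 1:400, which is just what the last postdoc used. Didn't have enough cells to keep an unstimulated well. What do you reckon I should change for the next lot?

I'd change the digest first. Dim CD4 in the nodes suggests PMA downregulation or weak staining, but a gut smear with half the cells dead suggests overdigestion on top. Check the mix for dispase, which cleaves CD4. Try 1 mg/mL collagenase D plus 0.1 mg/mL DNase in medium with serum for 25 to 30 minutes. Remove fat and Peyer's patches, and rinse out the EDTA first, since it inhibits collagenase. Shaking off the epithelium thoroughly should cut the junk too.

Next, titrate CD4 from 1:100 on digested, stimulated, fixed cells, ideally on something brighter like BV421 or APC. Adding it to the intracellular mix picks up internalized CD4. Fix for 30 to 45 minutes if the overnight step was in fixative.

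For a quick diagnosis, split a mesenteric node into enzyme and no enzyme, each with and without stimulation. Dimming with enzyme means cleavage, dimming with stimulation means downregulation, and dim everywhere means the stain or fixation. That costs no gut cells, though do save a small unstimulated gut well for the IL-17 gate.

For yesterday's data, try live CD45+ TCRβ+ CD8α-negative cells if your panel allows, and treat the number as provisional. If the plate that's spinning hasn't had its intracellular stain yet, put CD4 in that mix today.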